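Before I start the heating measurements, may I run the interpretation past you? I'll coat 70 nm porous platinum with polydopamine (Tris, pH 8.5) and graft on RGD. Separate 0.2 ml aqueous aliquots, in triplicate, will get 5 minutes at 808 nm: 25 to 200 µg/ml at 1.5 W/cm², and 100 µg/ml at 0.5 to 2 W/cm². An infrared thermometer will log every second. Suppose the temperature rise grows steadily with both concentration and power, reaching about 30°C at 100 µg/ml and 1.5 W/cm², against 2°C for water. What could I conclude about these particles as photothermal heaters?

I start with what this assay assumes. It is standard for aqueous colloids such as gold particles, and relies on an absorber that stays dispersed, survives illumination and passes its heat to water whose temperature can be read. Porous platinum and polydopamine both absorb broadly at 808 nm, and dispersed 70 nm particles settle negligibly in five minutes.

Could the laser alter the absorber as I measure it? Organic dyes bleach and gold nanorods can reshape, but platinum is refractory and polydopamine is a robust, melanin-like pigment. At these continuous intensities, each particle stays barely warmer than the surrounding water, around 55°C in your example. Damage would have to change absorption substantially to mislead me, which is unlikely here. Separate aliquots also prevent any damage from accumulating between conditions.

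Then I consider the thermometer, which assumes a known emissivity. Bare platinum would be troublesome, but at no more than 0.02% by mass, the emitting surface is effectively water. The surface may differ somewhat from the bulk, though hardly enough to explain 30°C against 2°C. The energy also adds up: warming 0.2 ml by 30°C takes about 25 J, while an illuminated area of roughly 0.3 cm² would receive 135 J in five minutes, leaving room for transmission and heat loss.

I would conclude that your particles are effective photothermal heaters in water at 808 nm, with heating adjustable through concentration and power. At 100 µg/ml and 1.5 W/cm², they add about 28°C over water in this geometry. That performance belongs to the whole coated particle. Separating the platinum and polydopamine contributions would take an uncoated comparison, and quoting a conversion efficiency would take absorbance and cooling data, but your interpretation needs neither.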